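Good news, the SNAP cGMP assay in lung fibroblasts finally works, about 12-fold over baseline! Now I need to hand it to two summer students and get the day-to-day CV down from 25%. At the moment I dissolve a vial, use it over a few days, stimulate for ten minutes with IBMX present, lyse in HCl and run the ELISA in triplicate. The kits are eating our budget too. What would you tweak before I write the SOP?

Stop using the dissolved SNAP over several days, as that's the likeliest source of your variation. It decays at a rate that depends on light, temperature and trace metals. Make a 100 mM stock in dry DMSO, freeze single-use aliquots in the dark at −80 °C, and dilute into warm buffer immediately before dosing. Check each batch by absorbance near 340 nm and set an acceptance range. If frozen aliquots drift, dissolve fresh powder daily.

Next, fix the cells and timing. Specify seeding density, days in culture, serum lot and a narrow passage range, since soluble guanylyl cyclase can decline with passage. Preincubate with 0.5 mM IBMX for 15 minutes, or keep your current conditions if they differ, and match DMSO across wells. Stagger additions so every well gets exactly ten minutes, then aspirate and add 0.1 M HCl in the same order. Normalize to protein. Run one dose response before fixing the SNAP concentration: a near-maximal dose is most reproducible, while one near the EC50 is better for detecting changes in sensitivity.

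To save kits, run the ELISA in duplicate, which cuts sample wells by a third. Freeze the acid lysates at −80 °C and batch them onto full plates, keeping each experiment together with a fresh standard curve. Dilute samples to land at about 20 to 80% B/B0, because precision is poor at the ends. Baseline samples may need the acetylation protocol, and a noisy baseline makes fold change jump around, so report pmol/mg too.

Make a large pool of stimulated lysate now and run a single-use aliquot on every plate. If it varies as much as your samples, the ELISA is the problem; if it holds steady, look at the cells and dosing.

Before handing over real samples, have each student run vehicle and SNAP on three separate days from your draft SOP. Duplicates within 15% and a between-day CV around 15% are realistic targets.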